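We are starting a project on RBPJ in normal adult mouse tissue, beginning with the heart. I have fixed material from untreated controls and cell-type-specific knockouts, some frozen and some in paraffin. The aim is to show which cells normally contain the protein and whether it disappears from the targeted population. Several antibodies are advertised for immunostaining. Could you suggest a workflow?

Your most consequential decision is the clone. Order one that detects total RBPJ, such as Cell Signaling's rabbit monoclonal D10A4, sometimes catalogued under RBPSUH. Save rat T6709 for questions about Notch activation. It leaves resting adult heart nearly unstained although the protein is there, making normal cells resemble knockout cells.

Give paraffin sections heat retrieval at pH 9, and try cryosections both with and without retrieval. After a 5% BSA block, apply D10A4 at an initial 1:300 overnight at 4°C, alongside a cell marker raised in another species. Incubate with secondaries for an hour at room temperature and counterstain the nuclei.

Map the protein in controls, where signal should be mainly nuclear. Untargeted cells in knockouts should keep that signal. Within the targeted population, loss equals one minus the ratio of the knockout positive fraction to the control positive fraction.

The evidence comes largely from chromogenic mouse heart staining and is inconsistent across labs. Check a control and knockout pair for each tissue and detection method before scaling up.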